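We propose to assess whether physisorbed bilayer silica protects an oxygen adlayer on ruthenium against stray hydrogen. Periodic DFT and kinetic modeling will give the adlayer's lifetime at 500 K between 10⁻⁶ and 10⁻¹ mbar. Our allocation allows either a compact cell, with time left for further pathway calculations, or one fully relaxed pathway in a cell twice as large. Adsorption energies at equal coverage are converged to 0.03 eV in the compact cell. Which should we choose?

Reviewers commonly object to small cells, but your convergence figure largely answers them. My concern is that the lifetime would rest on one description of how a loosely attached coating moves. In any periodic cell, large or small, free optimization lets the whole coating shift to accommodate a local event. A real coating may be held in place over regions that haven't reacted, and the calculation cannot tell you whether it is.

Here the silica may stay anchored above intact oxygen. Denying it lateral motion can make OH + H harder by approximately 0.7 eV, apparently because the transition state is no longer beneath a ring center. It also makes water escape far easier. The relaxed pathway could therefore understate protection if water formation limits oxygen loss, or overstate it if trapped water does. At your lowest pressure, hydrogen entry is likely to matter more than either, but that may not hold across the range.

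I recommend the compact cell, with the savings spent on a second film treatment. Starting from one optimized structure, run a fully relaxed series and a series with the film's x and y fixed and z free. Complete freezing is a poor substitute, as it probably inflates repulsion. Both series should include hydrogen entry and water escape through each layer, with uncovered ruthenium as the reference. Calculate lifetimes separately at each pressure, and claim only the protection that both support.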